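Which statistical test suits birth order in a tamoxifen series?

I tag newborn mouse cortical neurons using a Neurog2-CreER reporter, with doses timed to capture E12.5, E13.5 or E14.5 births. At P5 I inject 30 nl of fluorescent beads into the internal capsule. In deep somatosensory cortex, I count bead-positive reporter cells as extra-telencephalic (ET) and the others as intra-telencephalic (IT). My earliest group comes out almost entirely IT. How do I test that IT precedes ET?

Hold off on statistics, because your scoring can produce that order by itself. However you date the neurons, a small capsule deposit mainly marks those born around E13.5. The E12.5 population is missed, yet it does not label from the callosum either. It may be a TLE4-positive layer 6 group.

Give IT cells their own label. At P5 they broadly have callosal axons, including many that will later disappear. Saturate the corpus callosum then with 0.5% fluorescent cholera toxin B, using two deposits of roughly 460 nl. At P10, count across the midline from the injection, accepting only brains where most upper-layer neurons are labeled. Within each layer and tamoxifen group, divide toxin-positive reporter neurons by all excitatory reporter neurons.

Expect your early IT peak to largely vanish. Traced ET births peak at E13.5, whereas E14.5 supplies most layer 5 IT cells and about half of those in layer 6.

Keep the beads in some pups, on the counted side, and stain double-negative cells for TLE4. Whether larger or thalamic injections would capture them needs testing.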